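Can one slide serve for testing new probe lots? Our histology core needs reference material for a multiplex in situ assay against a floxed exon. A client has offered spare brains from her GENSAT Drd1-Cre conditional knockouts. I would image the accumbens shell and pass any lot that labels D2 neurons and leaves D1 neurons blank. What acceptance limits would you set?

**Best answer:** That test could fail a good probe. This driver can strip the message from most shell D2 neurons as well, and a one-dot cutoff can call roughly a fifth of null cells positive.

Ask for Cre-negative and germline-null brains, run them together, and set your limits on those. The D2 loss may not apply to every allele, so check hers in the same run. For each neuron type, calculate (conditional − null) / (Cre-negative − null) from the positive fractions. Adopt her tissue only if D1 comes out near zero and D2 near one.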